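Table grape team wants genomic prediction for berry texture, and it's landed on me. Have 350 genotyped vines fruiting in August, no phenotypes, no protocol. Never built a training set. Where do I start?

Start with the phenotyping protocol, because your 350 vines already are the training set and predictions will only be as good as their measurements. Ask the breeders which texture they want. It is usually crisp flesh with unobtrusive skin, and those need separate measurements.

I'd borrow a motorised texture analyser and puncture each berry at the equator with a 2 mm flat probe at 1 mm/s, to about 6 mm deep. Save the whole curve, since the first peak reflects the skin and the force afterwards reflects the flesh. Whole berry compression is quicker if firmness is all they need, but captures crunch poorly. Before August, practise on shop grapes, check that the numbers match the breeders' tasting scores, and time yourself.

Pick each vine at comparable maturity, around 17 to 19 Brix, which means checking weekly. Take 10 to 15 sound berries from the middles of three clusters, snipping them with pedicels attached, and test that day at a consistent room temperature. At 30 seconds a berry, that is 30 to 45 instrument hours, so book a helper. Barcode the samples and record date, Brix, berry size, seededness, crop load and any gibberellin treatment. Resample about 30 vines to check repeatability, and include standard cultivars if available.

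Calculate one value per vine, adjusting for field position and testing session, then fit GBLUP in rrBLUP or sommer. Fancier models rarely do much better at this size. Use fivefold cross-validation for predicting siblings, and leave out whole families to see how it would handle new crosses. Check too that it isn't merely predicting berry size or seededness.

If time runs short, measure fewer berries and keep all the vines. Treat the first model as provisional, good for culling the poorest seedlings if it validates, and plan on a second season.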